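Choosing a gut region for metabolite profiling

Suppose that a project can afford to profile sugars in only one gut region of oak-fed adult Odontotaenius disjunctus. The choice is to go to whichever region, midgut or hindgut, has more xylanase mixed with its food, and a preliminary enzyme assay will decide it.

1. Cut each segment open in buffer, including the midgut's peritrophic membrane. Homogenizing it intact would select the midgut, where about four-fifths of the activity stays with the wall.
2. Recover and extract both fluid and wood fragments, since the fragments carry about half the anterior hindgut's luminal activity.
3. Assay and record the walls on their own, because their access to food is unresolved.
4. Add the anterior and posterior hindgut contents' activities per gram of beetle. Profile the region whose contents score higher, expecting it to be the hindgut.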